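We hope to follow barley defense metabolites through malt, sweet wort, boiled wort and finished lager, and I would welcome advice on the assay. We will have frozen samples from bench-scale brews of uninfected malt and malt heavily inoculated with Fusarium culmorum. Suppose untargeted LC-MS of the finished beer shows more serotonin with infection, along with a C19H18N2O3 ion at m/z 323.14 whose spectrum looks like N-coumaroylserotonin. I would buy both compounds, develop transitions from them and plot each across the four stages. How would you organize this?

Settle what the 323.14 peak is before measuring any stages. Serotonin in such beer matches its standard, so develop that assay normally. The other feature is not N-coumaroylserotonin, although the formula, general spectrum and biology all suggest it. A transition detects only molecules that make its fragment, so the standard's 323.1 → 147.04 could leave your beer compound out of the entire profile.

1. Begin with finished beer from infected malt. Prepare one vial of extract as it is and another with authentic N-coumaroylserotonin added.

2. Collect LC-MS/MS of m/z 323.14 from both under identical conditions.

3. Examine retention and the acyl ion, which matter more here than any overall match score. The standard gives the coumaroyl ion at 147.04. Expect the native compound to elute at a different time and give 131.05, the mass of a cinnamoyl ion. Those two differences exclude your proposed name.

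4. Record such a peak as a putative oxygenated cinnamoyl-serotonin derivative. The oxygen missing from the acyl half is likely on the amine half, but the amine's identity is unconfirmed.

5. Repeat the paired injections for malt and both worts. The result in beer concerns one peak and does not exclude real N-coumaroylserotonin from your samples. Wherever a native peak matches the standard in retention and diagnostic fragments, use the standard's transitions and plot it as a separate analyte.

6. For the peak giving 131.05, try 323.1 → 131.05 first, centered on its own retention time. This is a starting point read from the sample's spectrum, and its sensitivity and selectivity in a targeted assay have yet to be established. Run it on beers from infected and uninfected malt, and see whether it picks out the same peak as your untargeted method.

When that check is satisfactory, fix the transition list and run the four stages, giving each distinct peak its own curve.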